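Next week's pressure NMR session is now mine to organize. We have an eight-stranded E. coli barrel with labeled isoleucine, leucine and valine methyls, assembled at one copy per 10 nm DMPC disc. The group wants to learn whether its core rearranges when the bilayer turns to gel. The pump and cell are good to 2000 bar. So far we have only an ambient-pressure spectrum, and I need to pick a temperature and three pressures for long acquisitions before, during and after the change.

The natural first move is to look up DMPC's phase boundary and bracket it. At 31 °C, that suggests something like 1, 350 and 700 bar. Yet all three could leave my sample mostly fluid. Only about four shells of lipid fit around this protein, and they have to accommodate its rough surface and hydrophobic thickness. A single barrel can hold off gelation for another 600–650 bar, as if I had turned the thermostat up 10 °C.

I'll therefore budget with P ≈ s(T − Tm) + ΔP, taking 60 bar/°C for the slope, 25 °C for protein-free melting and 625 bar for the protein's offset. I want the midpoint near 1000 bar, halfway to our ceiling, and 31 °C puts it there. My provisional long acquisitions become 300, 1000 and 1700 bar.

Before committing, I need our own offset. The borrowed value describes just one barrel in one kind of disc, and different loading or mismatch could shrink, enlarge or reverse it. I'll make empty discs and take both samples up in 100 bar increments, resting 15 minutes before each quick proton spectrum. The inflection of each S-shaped acyl-chain intensity curve gives its midpoint. Persistently strong signals with no inflection will mean I should cool, and weak signals from the outset will mean I should warm. I won't rely on the equation below 25 or above 35 °C.

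Next I have to show that the drop really is gelation, which a featureless decline can't establish. It should occur at higher pressure when I warm to 34 °C, and it should be absent from discs of a low-melting unsaturated analog.

Then I'll fix the three pressures, and their phase labels, from the protein-containing sample. For the highest, I'll write that the periphery has gelled while lipid next to the barrel probably remains fluid-like. My spectra can't resolve shells, and the idea that two stay disordered comes from simulated bilayers lacking a scaffold.

Finally, I'll line the methyl data up with the lipid curve. Outward-facing groups may broaden. If core peaks weaken, I'll look for second peaks gaining their intensity through slow exchange before calling it relaxation.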